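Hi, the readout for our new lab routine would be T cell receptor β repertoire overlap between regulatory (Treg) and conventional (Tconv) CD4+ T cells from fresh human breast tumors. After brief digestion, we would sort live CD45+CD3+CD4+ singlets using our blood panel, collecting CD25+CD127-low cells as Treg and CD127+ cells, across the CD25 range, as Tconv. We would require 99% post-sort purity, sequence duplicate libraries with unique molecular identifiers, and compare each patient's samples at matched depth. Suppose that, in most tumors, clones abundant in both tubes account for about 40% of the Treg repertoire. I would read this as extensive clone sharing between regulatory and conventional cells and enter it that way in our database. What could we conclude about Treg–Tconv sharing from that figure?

The figure measures how much of one tube's repertoire consists of receptor sequences that are also abundant in the other. Reading it as Treg–Tconv sharing requires both that the matches are real and that the tubes contain the named cell types.

The matches look secure. Molecular identifiers and duplicate libraries limit amplification and sampling artifacts, while matched depth makes comparisons fair. Unrelated cells can share a β chain, but chance convergence is unlikely to account for so many expanded clones within a patient. At 99% purity, stray cells could create low-level matches, but could hardly make 40% of the repertoire abundant in both tubes.

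However, post-sort purity only shows that cells fall within the chosen gate. In blood, where most conventional cells are resting, CD25+CD127-low is a good proxy for Tregs. In a tumor, conventional cells responding to antigen raise CD25 and lower CD127, which moves them into that same gate. A single expanded conventional clone could then place its activated members in the Treg tube and its less activated members in the CD127+ tube. It would be abundant in both, reproduce across libraries and pass the purity check without containing any Tregs. Because activated clones are also the ones that expand, this could explain a large part of the 40%, and it would be expected to recur across patients.

The other gate has weaknesses too. Accepting CD127+ cells at any CD25 level may admit some Tregs, while conventional cells low for both markers are never collected, so real sharing with them would be missed. The figure is therefore not even a firm upper bound.

True sharing remains plausible, but nothing in this routine distinguishes it from activation. Adding FOXP3 staining alone would help only partly, since activated human conventional cells can express it as well. The identity of the cells carrying the shared receptors has to be established directly.

I would enter the result as overlap between the CD25+CD127-low and CD127+ fractions, with Treg–Tconv sharing unresolved. Before adopting the routine, run paired single-cell RNA and receptor sequencing on total CD4+ cells from a few tumors. Use the lineage labels only if the shared clones contain both cells with a full regulatory program and clearly conventional cells.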